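Pelleting filtered culture fluid is supposed to measure how well the protein Gag forms non-infectious virus-like particles. The pellet, however, collects Gag in any form that sediments. A variant that makes no recognisable particles can still give a heavy band, probably from aggregates shed on bits of membrane.

Similarly, the gap between an expert's paired landmarks is supposed to measure a program's error in fitting brain sections to an atlas. It also contains her own marking error, which may be much larger. In both cases, the thing that gives a measurement its name may supply little of it.

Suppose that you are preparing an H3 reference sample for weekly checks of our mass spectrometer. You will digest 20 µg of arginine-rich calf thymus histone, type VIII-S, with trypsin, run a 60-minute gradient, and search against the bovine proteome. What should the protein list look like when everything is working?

The 20 µg, like the pellet or the landmark gap, includes every contributor. Histones that purify together correspond to the stray Gag and the marking error. Anyone expecting 20 µg of H3 will therefore expect too much, and may reject a good digest or service a healthy instrument.

Only analysis can supply the ranking. Expect mostly H4 and H2 variants, with H3 minor, although consistency between lots is unestablished.

1. Run LC-MS/MS on each new lot, grouping variants by family and counting shared peptides once.
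2. Cross-check on 15% SDS-PAGE against purified standards, since H3 peptides can be undercounted. Do not substitute a fibrin turbidity test.
3. Label aliquots "mixed core histones", with mass and lot number.
4. Use recombinant H3 wherever an H3 reference is required.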